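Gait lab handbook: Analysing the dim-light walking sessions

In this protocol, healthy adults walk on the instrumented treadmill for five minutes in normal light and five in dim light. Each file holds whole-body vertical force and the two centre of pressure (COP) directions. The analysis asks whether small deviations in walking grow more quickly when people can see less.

1. Use 150 unfiltered strides, splined to 200 points apiece, because record length affects the exponent.
2. Embed at each channel's first mutual information minimum, as delays vary widely. Verify about five dimensions by false nearest neighbours.
3. Track nearest neighbours from separate cycles, plotting their mean natural log separation, y(t), until it plateaus. Allow for a rise of around 0.5–0.75 stride in force, 1.5–2 in mediolateral COP and more in anteroposterior COP. Always look, because these are approximate visual figures and waveform period is a poor guide.
4. Define R = max(y) − y(0), and fit the slope between the first passages through y(0) + 0.1R and y(0) + 0.9R. This matters most, as one shared time window would sample a different portion of each curve.
5. View every fit and retry nearby thresholds and curve lengths, because ripples shift slopes. Abandon the rule where slow growth provides most of R.
6. Examine speed as a covariate, since it can conceal a lighting effect.
7. Save step or stride slopes too. They permit literature comparisons and are not known to be less reliable.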